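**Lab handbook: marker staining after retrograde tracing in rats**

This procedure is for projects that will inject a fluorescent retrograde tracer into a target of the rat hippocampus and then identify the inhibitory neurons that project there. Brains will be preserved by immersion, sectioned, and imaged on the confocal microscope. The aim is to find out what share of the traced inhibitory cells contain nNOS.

1. Start with 1% PFA for under 24 hours. In genetically labeled long-range inhibitory neurons of mouse hippocampus, this reveals about twice as many nNOS-positive somata as two days in 4%, which hides much of the signal.
2. Check tracer retention and staining against a no-primary control in your first brain, because the size of the benefit in rats is unproven.
3. Score traceable dendrites too, since some cells in mice stain only there.
4. If heavily fixed sections give low overlap, repeat with step 1 before calling the projection nNOS-negative.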